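Shaken with detergent and water, a lipid-anchored protein should end up in the detergent. When it aggregates, some stays in the water as though it had no anchor, probably because the lipid is tucked inside.

Clumps of huntingtin protein can stain as hollow rings with one antibody and solid discs with another. The first site is probably less available inside, for unknown reasons. Both methods can overlook something present when its one identifying feature is unavailable.

Worked case.

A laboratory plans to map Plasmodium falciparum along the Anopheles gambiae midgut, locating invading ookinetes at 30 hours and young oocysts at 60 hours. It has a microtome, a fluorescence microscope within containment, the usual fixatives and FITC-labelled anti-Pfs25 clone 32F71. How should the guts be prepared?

Mapping invites fixation, but crosslinking can spoil the one feature that a probe recognises. The Pfs25 epitope is that feature here, like the lipid or the huntingtin site, and losing it would make invaded regions look untouched. Clone 32F71 apparently misses paraformaldehyde-fixed ookinetes, probably for this reason, and uninfected controls would not show the failure.

At 30 hours, therefore, cut complete, oriented series of 2 µm sections from blood-filled guts and stain with Giemsa, tracking each parasite across sections. At 60 hours, apply 32F71 to intact, unfixed guts in PBS without detergent. Wash, mount in a known orientation, and promptly map the green-rimmed bodies on the basal surface.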